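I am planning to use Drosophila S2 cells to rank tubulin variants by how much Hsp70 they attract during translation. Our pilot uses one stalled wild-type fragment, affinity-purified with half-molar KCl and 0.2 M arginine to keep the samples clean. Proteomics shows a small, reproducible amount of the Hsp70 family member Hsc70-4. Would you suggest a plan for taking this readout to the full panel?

Before making the panel, establish whether the chaperone is on tubulin. Your cleanup can strip off small subunits, and Hsp70 may then bind the bared face of the 60S. You could end up ranking variants by a signal unrelated to their folding.

Start with the pilot data. Express each protein's iBAQ abundance relative to the large-subunit average. Tubulin should approach one. Loss of 40S proteins together with recovery of eIF6 signals free 60S particles.

Then process a length series in parallel, adding a chain known to fold on the ribosome. A chaperone level that holds steady, as eIF6 should, suggests a shared binding site.

The deciding experiment is crosslinking mass spectrometry. Replace the wash with HEPES containing magnesium and 100 mM KCl, apply 1 mM DSBU at 25 °C for an hour, and search every component. Use tubulin links to the tunnel exit as your positive control.

Proceed if binding depends on length and maps to tubulin. If it is constant and maps only to the ribosome, treat it as likely background and develop a gentler purification. The proposed mechanism has only thin support from human complexes, so your controls matter in flies.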